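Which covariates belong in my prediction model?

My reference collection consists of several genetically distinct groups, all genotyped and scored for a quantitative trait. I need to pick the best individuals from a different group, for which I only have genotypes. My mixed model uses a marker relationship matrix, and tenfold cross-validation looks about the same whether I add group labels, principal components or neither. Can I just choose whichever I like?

That tie cannot settle it. Random folds leave members of every group in training, whereas your candidates have no such representation.

Start with the intercept as your only fixed effect. Adjust the records for design effects without erasing genetic group differences, build G across reference individuals and candidates, and fit the GBLUP model y = μ + u + e, with Var(u) = Gσ². Select on predicted u.

Group labels look harmless, since adding a constant cannot reorder anyone. However, fitting them changes the estimated marker effects, because it removes contrasts between groups that are informative about alleles segregating among your candidates. Expect a modest loss more often than not. Fixed principal components often do little, but their slopes escape shrinkage and can wreck the ranking in a poorly connected group.

Findings differ between labs, so test this yourself. Withhold each group entirely, fit all three versions, and correlate predictions with phenotypes inside the withheld group. Look at both the average and the worst loss, and add covariates only if they help consistently.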